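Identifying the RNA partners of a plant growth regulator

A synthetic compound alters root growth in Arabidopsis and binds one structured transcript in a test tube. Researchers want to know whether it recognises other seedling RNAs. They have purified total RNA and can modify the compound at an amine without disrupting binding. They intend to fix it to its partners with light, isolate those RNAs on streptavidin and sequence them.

A hurried screen with desthiobiotin built into the probe may report no targets when real ones exist. The tag or its linker appears to bind RNA weakly, and crosslinking turns those encounters into lasting background. Such a probe can still pass target competition. Attach the tag after irradiation, even though this can cost half the material.

1. Prepare a diazirine probe with a terminal alkyne, for example using 4-pentynoic acid NHS ester. Make a matched control without the ligand.
2. Incubate each with 5–10 µg of refolded RNA for 30 minutes, reserving an input fraction f. Irradiate at 365 nm for 15 minutes and ethanol-precipitate.
3. React with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. Precipitate again.
4. Denature and bind to streptavidin beads for one hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
5. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, and column-purify.
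6. Pilot this procedure at 10–100 µM, assaying the known target and two unrelated transcripts by RT-qPCR. Calculate percent input as 100 × f × 2^(Ct_input − Ct_pulldown). Choose the best target-to-unrelated ratio, since higher doses also increase background.
7. Confirm that the control recovers almost nothing and that free compound lowers only the target.
8. Sequence triplicates against the control, depleting rRNA for better messenger coverage. Real enrichment may be under twofold, so begin with log₂ fold change above 0.5 and adjusted p below 0.05. Validate hits by competition.

Support comes from a single bacterial ligand–riboswitch pair, making the pilot essential in plants. Behaviour with ordinary biotin or below 10 µM is unestablished. If pretagging is unavoidable, first show that a tagged, ligand-free control captures little RNA at the working concentration.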